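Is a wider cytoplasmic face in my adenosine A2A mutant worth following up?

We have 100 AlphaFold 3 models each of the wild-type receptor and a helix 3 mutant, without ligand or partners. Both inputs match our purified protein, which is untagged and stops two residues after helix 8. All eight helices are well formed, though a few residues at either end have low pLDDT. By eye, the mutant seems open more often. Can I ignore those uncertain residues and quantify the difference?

Best answer: Your inputs stop two residues after helix 8, and that makes the ordinary analysis appropriate. Uncertain terminal residues cause trouble when they form a C-terminal tail long enough to reach the G protein cavity. The predictor may build the helices around that tail as though a partner were bound, and the remedy is to predict again without it. Native A2A has a long tail, but the predictor never saw it, and your two extra residues cannot reach that far.

So leave the frayed ends out of your measurements and use the existing ensembles. Calculate the Cα distances from 3.50 to 6.36 and from 5.58 to 8.47, and make a two-dimensional histogram for each protein on identical axes. Do likewise for two distances spanning the ligand pocket. Overlay active and inactive A2A structures to see whether the mutant moves toward the active ones.

If it does, follow up with a conformational sensor or a G protein recruitment assay. Report the shift as a prediction, since model counts are not equilibrium populations.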